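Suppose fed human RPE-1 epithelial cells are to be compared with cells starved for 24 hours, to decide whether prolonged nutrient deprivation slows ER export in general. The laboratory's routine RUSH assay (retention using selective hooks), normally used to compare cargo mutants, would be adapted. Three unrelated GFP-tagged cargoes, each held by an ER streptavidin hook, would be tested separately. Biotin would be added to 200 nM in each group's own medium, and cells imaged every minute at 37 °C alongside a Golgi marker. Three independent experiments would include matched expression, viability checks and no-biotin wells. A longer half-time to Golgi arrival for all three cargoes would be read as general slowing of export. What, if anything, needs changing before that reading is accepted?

Your design already handles several alternative explanations. Three unrelated cargoes make a cargo-specific effect unlikely, matched expression limits differences in load, viability checks address dying cells, and no-biotin wells reveal leakage. Imaging every minute should resolve arrival over the usual tens of minutes.

However, the clock starts when you add biotin, so the half-time includes biotin entering the cell, reaching the ER and occupying the hooks, as well as export and travel to the Golgi. When you compare mutants in the same cells and medium, those early steps are shared. Here you are changing both the cells' physiology and their medium, so it matters whether release is fast enough to ignore.

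At the customary RUSH dose of about 40 µM, it generally is. Your 200 nM is 200-fold lower, and in that range entry depends largely on the sodium-dependent multivitamin transporter. An overexpressed hook could plausibly present micromolar binding sites averaged over the cell, meaning each cell must import several cell volumes' worth of biotin before the hooks fill. There is plenty in the dish, but delivery could take a substantial part of your measured half-time.

Starvation for 24 hours could change transporter abundance and the sodium gradient that drives it. The media may also differ in pantothenate, which competes for uptake, and in background biotin, which can leave the hooks partly occupied beforehand. The net direction is hard to predict, but slower release in starved cells would delay all three cargoes together, exactly the pattern you intend to read as general slowing. Their agreement cannot exclude this because they share the release mechanism, and no-biotin wells say nothing about its speed.

I would therefore change the biotin dose before accepting that reading. Use 40 µM in both groups, still in their own media, so that entry depends much less on the transporter. For one cargo, confirm in both fed and starved cells that raising the dose severalfold no longer shortens the half-time. If all three cargoes remain slower at a dose on that plateau, you can reasonably conclude that prolonged starvation broadly slows ER-to-Golgi transport, consistent with reduced export.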